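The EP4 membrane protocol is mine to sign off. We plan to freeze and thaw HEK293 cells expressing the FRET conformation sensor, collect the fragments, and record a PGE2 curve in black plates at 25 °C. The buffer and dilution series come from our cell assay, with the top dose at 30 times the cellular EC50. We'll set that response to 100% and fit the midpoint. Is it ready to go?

What catches my eye is that the material changes while the concentration range stays put. That treats affinity as a property of the protein alone, when it can depend on the environment too. If a borrowed range stops short of saturation, scaling to its last point hides the shortfall.

With a 30-fold weaker response to PGE2 in our fragments, the top dose would reach only half of the true maximum. I would call that 100%, report an EC50 that was too low, and perhaps blame the small amplitude on damaged sensor.

Prostanoid receptors can in fact lose about that much affinity on fragmentation, even with an unamplified sensor in identical buffer. The reason is unknown, and findings are mixed across labs, so I have to test it here. I'll send the protocol back, planning for an EC50 10 to 30 times the cellular one. The new series will have eight half-log points from 0.3 to 1,000 times the cellular EC50, solubility permitting. That reaches 97% of maximum after a 30-fold shift, and still brackets the midpoint if nothing moves. I'll include intact cells the same day, inspect raw baselines and amplitudes, and normalize only once each preparation shows a plateau.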